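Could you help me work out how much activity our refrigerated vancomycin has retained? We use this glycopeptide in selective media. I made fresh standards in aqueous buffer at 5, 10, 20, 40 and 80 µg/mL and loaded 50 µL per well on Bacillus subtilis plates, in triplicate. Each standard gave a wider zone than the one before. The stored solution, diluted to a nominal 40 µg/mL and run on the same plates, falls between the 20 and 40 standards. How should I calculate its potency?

An ordinary standard curve will do the job. I would hesitate with a hydrophobic peptide delivered in organic solvent, because its zones can shrink or vanish at higher loading, and a small zone might then mean either too little compound or too much. Your antibiotic is dissolved in aqueous buffer, and its zones increase throughout the relevant range, so that concern does not apply.

First, calculate each zone width, w, as half the difference between the zone diameter and the well diameter. Fit the standards to w² = a + b log₁₀(C), where C is concentration, and check that the residuals show no obvious curvature or differences between plates.

Next, insert the stored sample's width into C = 10^((w² − a)/b). Divide that concentration by the nominal 40 µg/mL and multiply by 100 to obtain the percentage of activity retained. Report the mean and the spread among replicates.

Your sample lies within the standards, so you can use the plates you already have. There is no need for a wider dilution series.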